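A gene missing from a HotNet2 disease network is easily read as having been considered and cleared. It may never have had a chance. The program chooses connected genes from a shortlist, and in small studies a strict significance cutoff keeps many causal genes off that list.

Absence is equally deceptive when cell clones are counted by sequencing. A stringent requirement to match the reference genome can reject nearly all reads from a major clone, possibly over a shared sequence difference. In both cases, an early rule concentrates its mistakes in one group, and the output looks complete.

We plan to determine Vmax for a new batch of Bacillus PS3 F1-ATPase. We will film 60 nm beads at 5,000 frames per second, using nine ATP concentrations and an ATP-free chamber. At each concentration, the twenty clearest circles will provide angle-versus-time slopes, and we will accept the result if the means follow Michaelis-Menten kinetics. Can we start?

Here again, a preliminary judgement determines who can appear in the answer, and later checks see only survivors. Circle clarity replaces the significance or identity cutoff, and rotors with filled-in tracks are the excluded group. Analogy cannot give the direction of error, but in F1 clear circles can be disproportionately slow. The plan risks discarding most rotors and understating Vmax by roughly 20%, depending on the setup, while still producing a good fit and normal Km.

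Keep the recordings as planned, but change both selection and measurement, since blurred angle traces undercount revolutions. For each single bead, obtain forward and reverse power, F and R, from the spectrum of x + iy. Evaluate sum(F − R)/sum(F + R) up to 2,500 Hz, starting from 10 Hz or 5% of the typical rate, whichever is lower. Begin with thresholds of 0.15 overall and 0.2 while spinning, tightening until the ATP-free chamber yields almost nothing. Fit a Gaussian to F − R, require it to account for at least 80% of the area, and use its centre as the bead's speed.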